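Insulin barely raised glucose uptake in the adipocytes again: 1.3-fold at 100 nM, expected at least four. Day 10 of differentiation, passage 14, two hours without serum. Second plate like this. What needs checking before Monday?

Check differentiation first. Assuming these are 3T3-L1 cells, passage 14 is late enough for it to slip, and poorly differentiated cells have little GLUT4. Look today for lipid droplets in at least 80 to 90% of cells. If it's patchy, thaw an earlier passage and add 1 to 2 µM rosiglitazone during induction, though those cells will need about two weeks.

If they look well differentiated, check these in order:

- Basal uptake may be high. Compare raw values with a good run, and confirm that insulin was withdrawn from the medium at least two days beforehand. Wash gently, since handling raises uptake. Two hours without serum is normally enough.
- Background may be compressing the ratio. Subtract wells treated with 10 to 20 µM cytochalasin B, use glucose-free buffer, and keep 2-deoxyglucose uptake to 5 to 10 minutes. If you use 2-NBDG, switch, as it reports transport poorly.
- The insulin may have lost activity. Make fresh stock in dilute HCl, dilute with 0.1% BSA, and stimulate for 20 to 30 minutes at 37 °C.

The quickest discriminator is a phospho-Akt blot from spare wells given vehicle, old insulin or fresh insulin for ten minutes. A response only to fresh insulin blames the stock. Strong responses to both point to GLUT4 or the uptake assay, while high basal phosphorylation suggests insulin carryover.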